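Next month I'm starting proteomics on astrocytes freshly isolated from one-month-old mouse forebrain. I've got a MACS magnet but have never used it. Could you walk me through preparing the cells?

Use Miltenyi's Adult Brain Dissociation Kit with anti-O4 and ACSA-2 beads, expecting a few hundred thousand cells per forebrain.

1. Perfuse with cold PBS, remove the meninges and mince.
2. Digest for 30 minutes at 37°C on a heated gentleMACS, or use papain with gentle trituration.
3. Strain at 70 µm, then remove debris and red cells.
4. Per 10 million cells, add 80 µL cold PBS/0.5% BSA and 10 µL Fc block for 10 minutes, then anti-O4 beads at the datasheet dose for 15 minutes, refrigerated. Wash.
5. Load a rinsed MS column on the magnet and wash with 500 µL three times, keeping the flow-through and washes. This removes oligodendroglia, which can co-purify heavily at this age.
6. Pellet, label with 10 µL ACSA-2 beads in 100 µL for 15 minutes, and wash. Run a fresh column, then plunge out the retained cells off the magnet. Repeat on another column.
7. Wash three times in protein-free PBS, since BSA swamps spectra, and snap-freeze.

Practise once, checking ACSA-2 and O4 by flow cytometry. Skip depletion if O4-positive cells are rare without it.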